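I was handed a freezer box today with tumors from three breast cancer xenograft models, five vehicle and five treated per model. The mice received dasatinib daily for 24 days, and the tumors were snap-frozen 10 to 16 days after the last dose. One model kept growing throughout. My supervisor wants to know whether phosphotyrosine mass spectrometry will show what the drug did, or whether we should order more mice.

My first thought is that dasatinib leaves plasma within hours, so everything will have reset. But clearance doesn't tell me the state of a tumor dosed for weeks. Src family kinases and their substrates can stay less phosphorylated for one to three weeks, so I should expect a decrease and run this box first.

I'll label with isobaric tags and enrich with phosphotyrosine antibodies, then metal affinity. Loading corrections must come from supernatant channel medians, because centering the phosphopeptides could erase a broad drop. Then I'll calculate log2(treated / mean vehicle) within each model, test across models with Benjamini–Hochberg correction, and check each model's direction.

I'm looking for Src family sites, tensin and CDCP1 falling together, backed by other targets such as DDR1. The model that kept growing stays in, since it may be suppressed too. RNA sequencing is no shortcut, as it can miss a shared response entirely.

The evidence for persistence is thin and its cause unknown, so I'll take the effect size from our own ratios and plot them against days off drug.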